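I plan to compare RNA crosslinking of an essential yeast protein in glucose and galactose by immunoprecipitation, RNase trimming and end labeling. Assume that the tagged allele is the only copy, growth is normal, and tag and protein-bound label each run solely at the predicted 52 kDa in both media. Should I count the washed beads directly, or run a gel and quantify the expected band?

Many would ask whether the tag disables the protein, but normal growth with the sole essential copy tagged argues against that.

More relevant is that a box drawn at one mass excludes everything atypical. That undercounts whenever real positives lie outside the boundary, as when tumor sequencing filters discard mitochondria-rich profiles and lose real cancer cells. In crosslinking assays, a minor form migrating elsewhere can carry the label and be mistaken for a contaminant.

For that to happen, though, some protein-bound label must run elsewhere. Yours is all at 52 kDa in both media, so the box loses nothing.

Use the gel, since bead counts also include leftover radioactive ATP and free RNA. Run the usual untagged and no-UV controls, subtract background at 52 kDa, and divide by that band's tag signal on an unsaturated exposure.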